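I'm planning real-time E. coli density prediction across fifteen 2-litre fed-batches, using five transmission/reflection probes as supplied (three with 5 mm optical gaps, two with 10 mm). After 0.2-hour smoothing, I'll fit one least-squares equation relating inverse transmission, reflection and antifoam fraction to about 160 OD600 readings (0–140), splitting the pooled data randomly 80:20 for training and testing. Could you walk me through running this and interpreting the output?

I first ask what differs between readings besides cell density, and the probe stands out. A 10 mm gap attenuates light much more than a 5 mm gap: in the simple Beer–Lambert limit, doubling the path squares the transmitted fraction. Multiple scattering changes that relationship, but won't erase the difference. Uncalibrated probes can also differ in gain and reflection response. One equation without probe terms assigns the same meaning to all these signals. Reflection may compensate partly, but I wouldn't expect the errors to cancel within any particular run.

Would the test set reveal that? A random split puts the same probes and batches on both sides, and a range of 0–140 can give an impressive R² despite substantial probe bias. My roughly 32 test points would therefore flatter performance on a new fermentation.

I expect the pooled fit to follow growth but give systematic errors by gap and probe, so I would change the calibration. I'd measure every probe in medium and a shared cell dilution series under representative stirring and aeration, normalise the responses, and identify where transmission reaches its floor. Then I'd fit each gap separately, using offline OD readings diluted into the linear range and a trailing 0.2-hour average that is available in real time.

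I'd validate by holding out whole batches, then whole probes, reporting error in OD units and plotting residuals by probe and density. Separated residual bands would mean individual probe calibration is still needed. The held-out batch error is what I'd quote for routine prediction.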